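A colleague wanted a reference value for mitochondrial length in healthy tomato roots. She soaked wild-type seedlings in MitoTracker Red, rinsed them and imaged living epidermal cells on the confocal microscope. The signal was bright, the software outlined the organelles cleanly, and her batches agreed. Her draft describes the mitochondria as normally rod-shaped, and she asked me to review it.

The draft claims more than the images support. In Arabidopsis, MitoTracker Red can make mitochondria look larger and longer than fluorescent protein markers do. Every batch here received the dye, so all could agree and still overestimate length. The evidence is thin and does not establish what happens in tomato, which needs its own check.

She should take the reference value from unstained plants stably expressing a matrix-targeted fluorescent protein, and confirm it with an outer membrane marker, since reporters can also disturb shape.

To test her stain, she should split reporter seedlings into stained and mock-stained groups, matching solvent, incubation, rinsing, mounting time, cell layer and light history. She should segment both identically in the reporter channel, take each seedling's median length and average within groups. Percentage bias is 100 × (stained / mock − 1). The protocol passes only if the confidence interval across seedlings excludes differences that would change her description.

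Meanwhile, she should delete "normally" and report lengths of stained mitochondria that may exceed native length.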